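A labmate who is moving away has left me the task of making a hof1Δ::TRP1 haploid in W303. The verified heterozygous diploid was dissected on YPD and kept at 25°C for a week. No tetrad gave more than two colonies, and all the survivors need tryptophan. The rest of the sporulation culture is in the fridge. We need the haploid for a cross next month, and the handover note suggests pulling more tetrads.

More tetrads on YPD would only repeat the loss. Rich medium kills W303 hof1Δ spores at 25°C, yet most form colonies on synthetic glucose medium, so these plates don't prove that the gene is essential.

I'll lay the next spores straight onto nonselective, fully supplemented synthetic glucose agar and give them about four to seven days at 25°C. I expect small Trp-positive colonies, nearly as numerous as their sisters. Because YPD also damages the growing mutant, I'll use synthetic medium at 25°C for everything afterwards, including next month's cross.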